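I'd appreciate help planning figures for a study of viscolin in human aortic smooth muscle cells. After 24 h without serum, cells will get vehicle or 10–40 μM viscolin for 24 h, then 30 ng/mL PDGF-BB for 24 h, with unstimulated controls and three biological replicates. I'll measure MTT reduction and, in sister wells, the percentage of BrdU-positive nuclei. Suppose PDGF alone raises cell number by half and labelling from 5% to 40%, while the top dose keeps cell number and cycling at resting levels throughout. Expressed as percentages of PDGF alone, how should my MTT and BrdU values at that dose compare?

The two assays start from very different baselines. MTT reports all the viable cells in the well, including those present before PDGF was added, whereas BrdU reports only those that made DNA during labelling. Complete growth arrest therefore leaves most of the MTT signal but removes most of the labelling.

With resting cell number set at 1, PDGF gives 1.5, so your top dose should read about 67% of PDGF alone by MTT. For BrdU, 5% divided by 40% gives 12.5%. PDGF can also raise MTT reduction per cell, which could put the first figure somewhat lower, but is very unlikely to close a gap that large.

Expect roughly 33% apparent inhibition by MTT and 88% by BrdU, both representing a complete block of the PDGF response. Show the unstimulated control in each panel, so readers can see that the top dose matches it. If you want a common scale, subtract the unstimulated value before normalising, and both will fall to about zero.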